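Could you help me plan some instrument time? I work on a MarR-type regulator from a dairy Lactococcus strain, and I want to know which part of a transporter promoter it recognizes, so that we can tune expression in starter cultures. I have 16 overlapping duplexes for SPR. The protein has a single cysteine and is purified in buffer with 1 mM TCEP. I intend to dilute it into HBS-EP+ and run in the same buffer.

Add fresh 1 mM DTT to your running and dilution buffers before the first injection. HBS-EP+ supplies no reductant, and you should not count on TCEP from purification to cover the assay. With even one cysteine, an oxidized regulator can give large signals on all the duplexes and conceal its real site. This is untested for your protein, so treat DTT as a precaution.

If all 16 respond, compare the same preparation with and without DTT before calling it nonspecific. If DTT narrows binding to a few duplexes, use their shared sequence to choose your promoter edits.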